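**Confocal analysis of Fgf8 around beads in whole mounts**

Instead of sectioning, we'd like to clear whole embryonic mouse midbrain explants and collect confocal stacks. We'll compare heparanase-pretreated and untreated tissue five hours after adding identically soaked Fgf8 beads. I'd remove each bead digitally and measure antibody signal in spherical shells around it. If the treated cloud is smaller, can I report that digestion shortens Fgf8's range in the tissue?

**Accepted answer**

That report could mistake a weakened source for a shorter range. In embryonic mouse forebrain explants, heparanase causes Fgf8 beads to lose roughly half their signal by four hours while untreated ones stay constant. The gradient, above control at one hour, becomes barely discernible.

Fix parallel groups at one, two and four hours as well as five. Stain them together and acquire everything with identical, unsaturated settings. Before removing each bead, measure a thin band at its outer edge in an optical section and subtract background. Groups differing by more than explants scatter have unequal sources.

Is this sure to work? You can rely on the principle that unequal sources confound the comparison. The schedule, though, works in sectioned forebrain, where beads match at one and two hours. For midbrain whole mounts it is a starting point to try, checked against your own bead readings.

Wherever beads are depleted, say so and describe source and tissue effects as inseparable. Compare range at the times when they agree.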